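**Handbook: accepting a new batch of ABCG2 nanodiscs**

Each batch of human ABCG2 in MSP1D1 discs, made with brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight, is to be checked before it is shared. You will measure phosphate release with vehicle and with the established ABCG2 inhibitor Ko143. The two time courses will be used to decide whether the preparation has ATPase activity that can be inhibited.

A falling rate in these discs is ambiguous when you are classifying an unfamiliar compound. Topotecan is transported, for example, yet at 50 µM it reduces their activity while stimulating ABCG2 in liposomes. This check uses only Ko143, whose action is already established, so read it in the ordinary way.

1. Divide one batch between vehicle and Ko143 reactions, matching protein and solvent so that neither can account for a difference.
2. Incubate at 37 °C with 2 mM ATP and 10 mM MgCl₂, which are workable conditions for hydrolysis. Include a protein-free blank to allow for background phosphate.
3. Fit the linear part of each blank-corrected time course, because later flattening would understate the rate.
4. Divide the Ko143 rate by the vehicle rate to find the fraction of activity remaining. A strong decrease reflects inhibition, and needs no liposome or uptake experiment to support it.
5. If Ko143 has no effect, hold the batch and troubleshoot it. If the rate drops strongly, record the batch as passing this check.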